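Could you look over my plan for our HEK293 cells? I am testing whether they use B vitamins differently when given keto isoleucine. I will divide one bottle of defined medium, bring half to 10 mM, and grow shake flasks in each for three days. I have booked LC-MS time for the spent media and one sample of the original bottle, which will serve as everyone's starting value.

Spent medium records chemical losses as well as consumption. Keto isoleucine at your dose may remove over half the riboflavin before cells arrive, although thiamine holds steady despite forming adducts. Your shared baseline would count that loss as uptake and hide a difference in nutrition. The estimate is rough and comes from another medium, so assay riboflavin in both finished media with a labeled internal standard. For each, calculate consumption as its own starting value minus its final value, less any cell-free loss. If the starting levels differ, restore riboflavin and compare again.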